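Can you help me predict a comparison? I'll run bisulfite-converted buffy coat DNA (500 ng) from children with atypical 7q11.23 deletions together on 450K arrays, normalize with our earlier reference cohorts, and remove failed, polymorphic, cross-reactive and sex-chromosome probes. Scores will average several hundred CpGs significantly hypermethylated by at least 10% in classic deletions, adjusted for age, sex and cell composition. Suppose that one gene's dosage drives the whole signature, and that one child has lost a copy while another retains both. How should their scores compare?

You are comparing individual children, so the question is whether array error could rival the biological difference. A single 450K probe can be off by a few percentage points, but averaging several hundred CpGs removes most random error. Systematic probe biases remain, yet both children are measured on the same probes, run together and normalized together, so those largely cancel. Any offset from the earlier cohorts would likewise move both scores. Residual chip or position effects would typically be a point or two, well short of a signature selected for shifts of at least ten.

Since one gene drives the whole signature, losing one copy should reproduce the classic deletion effect regardless of how much neighbouring sequence is missing. The child who has lost a copy should therefore score clearly higher, by roughly 0.10 or more in mean beta value, and resemble the classic deletion group. The child who retains both copies should score near typically developing children, despite having a deletion elsewhere in the region.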